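How can a cell make plenty of interferon and still stain negative? According to my reading, the stain detects protein trapped after a secretion blocker is added. Sooty mangabey blood cells respond quickly and stop early, so a blocker added at eight hours may find little left to trap.

What I take from this is that a cumulative assay, however long it runs, knows nothing of a burst that ended before it began.

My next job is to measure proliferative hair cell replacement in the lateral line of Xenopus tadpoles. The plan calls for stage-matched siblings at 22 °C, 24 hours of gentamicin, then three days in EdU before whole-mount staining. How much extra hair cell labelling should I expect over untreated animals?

This assay also starts collecting well after the stimulus. EdU is my blocker, and DNA made during the drug treatment is my escaped interferon. I might see little excess and underrate division.

In larval zebrafish, labelling after a day of gentamicin can miss the increase completely, probably because precursors are already past S phase. Cooler tadpoles could respond more slowly, so I can't predict the size of any shortfall.

I'll make EdU together with gentamicin, followed by a plain-medium chase, my starting design, borrowing 500 µM from zebrafish and checking tolerance. A pilot will compare it with EdU after washout and EdU throughout, each against undamaged siblings and all fixed together. That should show which window captures the increase.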